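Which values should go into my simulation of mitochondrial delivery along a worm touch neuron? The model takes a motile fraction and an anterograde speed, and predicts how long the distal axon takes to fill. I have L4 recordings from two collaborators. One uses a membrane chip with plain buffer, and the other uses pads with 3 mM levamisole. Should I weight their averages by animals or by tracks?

Use per-animal averages from the drug-free recordings alone. Levamisole at that dose roughly doubles the motile fraction while lowering anterograde speed by around a quarter. Either pooled weighting would give your model too many movers traveling too slowly, and you cannot assume those errors cancel. Calculate moving over total, and mean anterograde speed, for each untreated worm. The evidence for these magnitudes is slim, so ask your chip collaborator to film with and without levamisole at identical pressure and imaging settings, then compare each parameter separately.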